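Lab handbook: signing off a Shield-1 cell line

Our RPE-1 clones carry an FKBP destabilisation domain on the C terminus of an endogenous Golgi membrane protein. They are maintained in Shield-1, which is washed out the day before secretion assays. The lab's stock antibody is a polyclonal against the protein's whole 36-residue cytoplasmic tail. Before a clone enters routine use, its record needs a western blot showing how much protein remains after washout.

Establish that your antibody sees the fusion before scoring any loss. A tail serum may depend on very few epitopes. If these need the free terminal carboxyl group, tagging destroys them although every residue remains, and boiling in SDS cannot help. An unresponsive clone would then look fully depleted. How often such blindness occurs is unknown, so test each construct.

1. Obtain an antibody against the luminal domain, because it lies away from the junction. Anti-FKBP also detects the fusion but cannot exclude untagged protein.
2. Load parental and tagged cells, each with and without Shield-1. The parental lanes mark the native size and reveal effects of the ligand itself.
3. Probe replicate blots with the luminal antibody and the stock serum. Require a band at the native apparent mass plus about 12 kDa in tagged cells kept on Shield-1. This is the decisive step, since later loss is judged against that band.
4. Assign each antibody its job. If both detect the fusion, either can measure it. If only the luminal antibody does, reserve the serum for finding leftover native protein. If neither does, record expression as unconfirmed and stop.
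5. Calculate depletion as 1 − (washout signal / Shield-1 signal), using loading-normalised values in the linear range. Find the detection limit by diluting stabilised tagged lysate, because parental dilutions only test detection of native protein.
6. Inspect smaller bands, because cleavage can free a domain from its degron and let it persist. Fragments that shift in tagged cells retain the tagged end.

If you also stain cells, binding partners may mask epitopes. Confirm any local absence with antibodies to other regions, across many cells selected solely by a reference marker, and stain another Golgi protein to test access.

Sign off a clone only when a visible fusion band falls after washout.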